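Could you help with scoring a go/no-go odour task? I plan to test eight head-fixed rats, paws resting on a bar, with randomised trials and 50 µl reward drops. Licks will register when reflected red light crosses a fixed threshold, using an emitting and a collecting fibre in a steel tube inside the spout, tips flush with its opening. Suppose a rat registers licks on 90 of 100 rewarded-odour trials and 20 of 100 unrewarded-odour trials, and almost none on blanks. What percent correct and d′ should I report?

The calculation assumes that the detector treats a lick the same way on both trial types. The obvious difference between them, apart from odour, is water. A 50 µl drop over flush fibre tips can alter the reflected light and cross a fixed threshold without any tongue contact. If water arrived automatically during the scoring window, this could inflate hits alone, and dry blanks would not reveal it. In a normal go/no-go task, however, the lick triggers the reward, so the response has been scored before the drop appears.

Water left from an earlier reward, or a paw near the spout, could also trigger the sensor. Randomisation spreads such events across trial types, although they would not cancel exactly in d′. The nearly silent blanks are the stronger evidence, because they show that spurious crossings are far too rare to account for a 20% false alarm rate, let alone the 70-point difference between odours.

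Provided that the scored licks precede reward delivery, the standard calculation stands. There are 90 hits and 80 correct rejections in 200 trials, giving 85% correct. Sensitivity is d′ = z(0.90) − z(0.20) = 1.28 + 0.84, or about 2.12. The criterion is about −0.22, indicating a mild bias towards licking. Blanks should be reported separately, and these values calculated for each rat before summarising the eight.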